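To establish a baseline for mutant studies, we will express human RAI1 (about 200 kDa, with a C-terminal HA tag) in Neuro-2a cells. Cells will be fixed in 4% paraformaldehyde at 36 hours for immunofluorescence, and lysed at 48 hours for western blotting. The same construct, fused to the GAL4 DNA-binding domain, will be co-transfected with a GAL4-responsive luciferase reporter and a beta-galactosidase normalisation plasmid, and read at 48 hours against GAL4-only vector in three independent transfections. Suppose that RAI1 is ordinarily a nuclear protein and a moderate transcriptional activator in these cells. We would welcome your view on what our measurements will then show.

Let's follow a cell through the experiment. It takes up plasmid, recovers from transfection and makes RAI1 over the next day or two. The protein is imported into the nucleus as it accumulates. At 36 hours, paraformaldehyde fixes it within minutes, and a brief wash beforehand gives a large, chromatin-associated protein little opportunity to leave. At 48 hours, the remaining cells are still expressing well, so our two time points sample essentially the same state.

Could that state be distorted by overexpression? A cell with many plasmid copies might form aggregates or retain some RAI1 in its cytoplasm. To change our reading, that would have to happen in most expressing cells, whereas it should mainly affect the brightest few. We can judge localisation in the moderate expressers.

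Now we follow the fusion protein. GAL4 brings it to the reporter, where RAI1 recruits transcriptional machinery. Might it also alter the promoter driving beta-galactosidase? To erase activation, it would have to raise that signal about as much as luciferase. That is unlikely for a moderate activator tethered only to the luciferase promoter, and the raw beta-galactosidase values would reveal a large shift.

We should therefore see what we expect. HA staining will be predominantly nuclear in transfected cells, overlapping the DNA counterstain, perhaps with some speckling. With lysis that extracts nuclear proteins and transfer suited to large ones, the blot should show an HA band at or somewhat above 200 kDa, absent from untransfected cells. GAL4-RAI1 should give reproducibly higher normalised luciferase than GAL4 alone, roughly severalfold, although the exact size depends on the reporter. That measures activation when RAI1 is tethered to DNA, and together these results give us a sound baseline for the mutants.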